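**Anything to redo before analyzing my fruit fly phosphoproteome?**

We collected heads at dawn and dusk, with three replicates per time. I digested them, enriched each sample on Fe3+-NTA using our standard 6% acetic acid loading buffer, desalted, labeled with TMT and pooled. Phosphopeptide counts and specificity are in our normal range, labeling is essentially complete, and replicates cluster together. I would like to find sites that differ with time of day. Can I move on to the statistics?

**Top answer**

A quick verdict based on seeing "TMT" beside "6% acetic acid" would wrongly send you back to repeat a sound enrichment. That combination causes trouble when peptides are tagged before they meet the resin, as labeled phosphopeptides can then end up in the flow-through. People working in that order should lower the acid to 0.5%, about pH 3, and check their yield using a labeled sample.

You enriched first. Your peptides had no tags while they were binding, and adding tags afterward cannot change what was captured. Your standard buffer was appropriate, so go ahead.

Filter for reliable identifications and site localization, and remove spectra with weak reporters or heavy co-isolation. Summarize the reporters by site, convert to log2 and normalize the channels. Then compare dawn with dusk, counting each independent collection as one replicate, and report fold changes with adjusted p-values. Because each sample had its own tip, the scatter among replicates already includes enrichment variability. Nothing you describe calls for collecting more flies.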